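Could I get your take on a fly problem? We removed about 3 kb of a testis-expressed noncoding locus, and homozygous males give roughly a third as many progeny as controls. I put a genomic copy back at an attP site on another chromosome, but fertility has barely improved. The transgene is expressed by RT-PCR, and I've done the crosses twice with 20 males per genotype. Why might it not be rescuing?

I'd first suspect that the fertility defect comes from something besides loss of the RNA, though a positive RT-PCR doesn't establish that the transgene is adequate.

- The deletion chromosome may carry a second mutation, as male fertility is very sensitive to background. Test the deletion over a deficiency or an independent allele. If fertility recovers, outcross for five or six generations and retest.

- The deletion may disrupt a neighbor in cis, through a lost regulatory element or local transcription. Measure flanking genes by qPCR in mutant, rescued and control testes. If one stays altered despite the transgene, try restoring its expression. In that case, also compare stranded RNA-seq coverage across the interval in mutant and control testes, since losing a termination signal could let a surviving promoter transcribe into that gene.

- The transgene may be expressed too weakly or at the wrong stage. Compare it with wild-type levels by testis qPCR, including a no-RT control, and by in situ hybridization. If it falls short, try two copies, longer flanks or another landing site.

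Set up the deficiency cross first, since it separates a background effect from the other two, and do the qPCR while you wait. Include wild-type males carrying the transgene, because the insertion itself can reduce fertility, especially when homozygous.

If it's still ambiguous, insert a polyadenylation signal early in the endogenous transcript. Normal fertility despite loss of the RNA would point to the deleted DNA, or possibly readthrough created by the deletion.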